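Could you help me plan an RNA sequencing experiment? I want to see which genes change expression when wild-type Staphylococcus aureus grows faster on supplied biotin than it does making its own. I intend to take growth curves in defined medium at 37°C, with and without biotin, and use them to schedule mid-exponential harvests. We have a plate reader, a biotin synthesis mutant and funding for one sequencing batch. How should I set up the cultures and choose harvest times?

Move your growth comparison to 30°C before scheduling any harvests. A bacterium that makes biotin may gain no speed from a supply at its optimum, so at 37°C you could spend your budget sequencing cultures that grow equally fast. At 30°C, biotin can take about a third off the doubling time. Greater demand for biotin in fatty acid synthesis as the membrane adapts to cooling is a possible but unproven reason.

The evidence is narrow and laboratories disagree, so confirm the effect in your strain first.

1. Pilot both biotin conditions at 30°C, 37°C and 45°C. If you can manage only one run, choose 30°C.
2. Remove trace biotin from the medium with streptavidin. A few nanomolar would be enough to erase the contrast.
3. Wash an overnight rich-medium culture once and dilute it to OD600 0.0001. A heavier inoculum saves time but carries over more biotin, so test it before adopting it.
4. Set up wells with no biotin and with 4 nM. One suitable format is 500 µL in a shaken 48-well plate, read every 15 minutes. Include your mutant, which should grow only when supplemented.
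5. Book the reader for the slower culture, allowing about 40 hours at 30°C.
6. Fit ln(blank-corrected OD) against time over each exponential phase. The doubling time is ln2/slope, and you should record its temperature and medium.
7. If the mutant behaves properly but the wild type shows no gap, try another temperature before adding starvation passages.

Once the gap repeats in independent cultures, schedule each condition separately using time = lag + doubling time × log2(harvest OD/starting OD). Check that timing in the vessels you will harvest from, and collect both conditions at the same exponential-phase OD and growth temperature. Your expression data will then describe cultures that really do differ in growth rate.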